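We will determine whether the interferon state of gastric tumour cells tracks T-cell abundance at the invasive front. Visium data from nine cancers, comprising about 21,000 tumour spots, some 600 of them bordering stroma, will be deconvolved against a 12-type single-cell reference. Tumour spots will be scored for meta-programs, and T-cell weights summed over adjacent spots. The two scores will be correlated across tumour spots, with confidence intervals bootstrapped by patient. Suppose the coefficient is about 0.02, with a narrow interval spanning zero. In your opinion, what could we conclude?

The thing I would look at first is which spots produce that coefficient. Your question concerns the invasive front, but only about 600 of 21,000 tumour spots border stroma, which is roughly 3%. The other 97% mostly have tumour spots as neighbours, where T-cell weights are likely to be low and partly deconvolution noise.

That dilution is large enough to change the answer. As a rough calculation, with similar variances in both regions and no interior association, a correlation of 0.5 at the border would give a pooled value near 0.015. Greater T-cell variance at the border would raise its contribution, but a slight negative trend in the interior, or differences in means between regions or patients, could easily offset that. Your 0.02 is therefore compatible with either a strong relationship at the front or none. The narrow interval describes the whole-tumour average and does not distinguish between them.

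A second risk matters once you focus on the border. A 55 μm spot holds several cells, and immune and stromal cells also express interferon-response genes. Border spots beside T-cell-rich stroma may contain such cells themselves, producing a positive correlation without any change in the cancer cells. This hardly explains your pooled null, but it could inflate a border result.

You could conclude only that there is little linear association across tumour spots as a whole, leaving the question about the front unanswered. I would repeat the analysis on the border spots, after checking on histology that they represent the invasive front rather than internal stromal bands. Estimate the association within each patient, adjust for each spot's own tumour purity and immune content, and combine the nine estimates. With about 65 spatially correlated spots per patient, expect a much wider interval, but one that addresses your question.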